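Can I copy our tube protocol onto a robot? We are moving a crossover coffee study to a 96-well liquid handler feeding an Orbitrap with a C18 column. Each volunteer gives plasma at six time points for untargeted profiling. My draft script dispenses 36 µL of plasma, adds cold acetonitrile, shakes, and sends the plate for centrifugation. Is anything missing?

Best answer: Add one dispense before the acetonitrile. Mix 4 µL of 10% aqueous formic acid into each well to reach 1%, keep contact cold, brief and equal, then add 160 µL of solvent. In plates as in tubes, direct precipitation can cost signal, possibly because metabolites stay on the proteins. Weaker acid is insufficient, and acidifying the collection plate comes too late. Expect higher intensity in both polarities and better repeatability chiefly in positive mode. Evidence is limited, so compare five pooled wells each way before fixing the script.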